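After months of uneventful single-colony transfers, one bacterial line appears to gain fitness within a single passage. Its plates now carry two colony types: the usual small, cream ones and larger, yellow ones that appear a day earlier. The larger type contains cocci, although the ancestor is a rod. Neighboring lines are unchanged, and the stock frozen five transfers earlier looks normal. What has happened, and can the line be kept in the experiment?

The line has almost certainly picked up a contaminant. A simultaneous change in cell shape, pigment and growth rate is very unlikely to be a mutation, and yellow cocci suggest Micrococcus or Staphylococcus from skin or air. The apparent fitness gain belongs to the intruder, so exclude those measurements.

You can keep the line by restarting from the stock frozen five transfers earlier. Streak it out, incubate long enough to reveal any yellow colonies, and confirm its identity by Gram stain and a strain marker or specific PCR. Then resume with fresh plates, record the rollback, and either make up the five transfers or use the line's actual transfer count in the analysis.

The cream colonies are probably still your organism, so rescuing one is a reasonable fallback if the stock fails. Choose it at random, purify it through two streaks, verify it, and count those streaks as bottlenecks. If neither source gives a verified culture, drop the line.

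Before discarding anything, check the previous plate for yellow colonies and incubate a few unused plates from the same batch. Sequencing the 16S gene will identify the coccus if it keeps returning. From now on, refrigerate each plate until its successor has grown cleanly, so that another accident costs only one transfer.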